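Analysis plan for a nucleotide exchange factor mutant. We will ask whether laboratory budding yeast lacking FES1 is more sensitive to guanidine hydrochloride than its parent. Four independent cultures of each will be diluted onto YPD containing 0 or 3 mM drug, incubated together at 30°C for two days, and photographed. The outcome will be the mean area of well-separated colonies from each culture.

On rich agar, 3 mM guanidine inhibits even wild-type laboratory yeast when colonies grow at about 22°C. These plates will grow at 30°C, where that dose barely affects wild type, so the standard comparison applies.

For each culture, we will divide mean colony area with drug by mean area without it. We will compare the log ratios between genotypes with a two-sample t test, treating cultures as replicates. A significantly lower ratio in the mutant will be reported as increased guanidine sensitivity.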